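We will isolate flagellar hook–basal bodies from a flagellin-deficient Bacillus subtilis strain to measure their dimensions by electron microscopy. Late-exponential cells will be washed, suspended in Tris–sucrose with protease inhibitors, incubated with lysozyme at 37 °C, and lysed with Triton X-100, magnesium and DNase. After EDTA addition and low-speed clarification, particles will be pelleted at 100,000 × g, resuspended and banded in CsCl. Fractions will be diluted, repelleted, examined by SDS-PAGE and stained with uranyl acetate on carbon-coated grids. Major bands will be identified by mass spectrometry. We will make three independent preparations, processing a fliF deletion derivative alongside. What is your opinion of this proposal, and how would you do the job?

Since this isolation descends from work on Salmonella and E. coli, I need to check that it transfers to a Gram-positive cell. Bacillus subtilis has a thicker wall, but no outer membrane shields it, and late-exponential cells are readily digested by lysozyme. EDTA is therefore unnecessary at that stage, and adding it after lysis lets DNase work first with magnesium. Triton should then dissolve the single membrane, so I see no need for the alkaline treatment used to clear outer membrane fragments.

The particles will lack L and P rings, which makes me wonder whether they will hold together. Those rings act as a bushing, however, while the structural connection runs from the MS ring through the rod to the hook. Their absence should change the appearance without preventing isolation. Losing flagellin should also leave hook assembly intact, and pelleting at 100,000 × g does not depend on attached filaments. The organism secretes plenty of proteases, but washing and inhibitors address that.

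Contamination is another possibility, because wall fragments, ribosomes and tails from resident defective prophages could pellet alongside the particles. CsCl banding should remove much of this material, and a hook attached to a rod and ring is distinctive. The fliF deletion derivative, which cannot build basal bodies, and mass spectrometry provide good checks on identity.

Finally, detergent and concentrated salt may strip the C ring and export components. That would matter for a description of the complete motor, but the hook, rod and MS ring should remain measurable. Dilution and repelleting will remove most of the CsCl before staining, and Tris avoids the precipitate that phosphate forms with uranyl acetate.

I would do the job as proposed. I am fairly confident that it will yield recognizable hook–basal bodies whose negatively stained dimensions can be measured, with modest yield being the most likely nuisance.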